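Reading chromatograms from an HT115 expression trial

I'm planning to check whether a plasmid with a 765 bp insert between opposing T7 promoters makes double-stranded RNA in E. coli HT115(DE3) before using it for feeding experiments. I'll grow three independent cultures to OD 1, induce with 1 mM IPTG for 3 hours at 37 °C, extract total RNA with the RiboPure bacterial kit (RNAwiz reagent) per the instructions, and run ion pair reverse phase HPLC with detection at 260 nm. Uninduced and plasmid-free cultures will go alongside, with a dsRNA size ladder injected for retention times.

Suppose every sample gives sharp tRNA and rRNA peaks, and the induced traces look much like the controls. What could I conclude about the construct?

Your sharp tRNA and rRNA peaks would show that the cells lysed and that those RNAs survived extraction. They wouldn't show that a 765 bp duplex was recovered, and the ladder only tests the chromatography because it never passes through the kit.

That gap matters here. RiboPure uses a phenol-based separation followed by glass-fibre binding, with conditions chosen to recover ordinary cellular RNA and reject DNA. Long dsRNA is a stiff duplex that behaves like DNA in several respects, so it can be lost at the phase separation or recovered poorly from the filter while rRNA comes through well. The loss would have to be severe to hide it, since a working HT115 construct usually makes enough to see easily. However, a separation designed to exclude duplex nucleic acid could plausibly do that, and it would affect all three cultures alike. I would suspect this before blaming the plasmid.

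Degradation is less persuasive, because HT115 lacks RNase III and your rRNA is intact. Your induction conditions are also conventional. Leaky T7 expression could make induced and uninduced cultures resemble each other, but both should then differ from the plasmid-free culture.

You could conclude only that these extracts contain no detectable dsRNA, and the construct may well be working. Spike a known amount of similarly sized dsRNA into a plasmid-free pellet as you add the lysis reagent, and compare it with the same amount added to finished extract. Also extract an induced pellet another way, such as hot SDS lysis followed by neutral phenol-chloroform and alcohol precipitation. Look for a species near 765 bp, plus flanking vector sequence, that survives DNase and high-salt RNase A, keeping the HPLC non-denaturing. Only if it is absent when the spike is recovered well should you start troubleshooting the promoters or induction.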